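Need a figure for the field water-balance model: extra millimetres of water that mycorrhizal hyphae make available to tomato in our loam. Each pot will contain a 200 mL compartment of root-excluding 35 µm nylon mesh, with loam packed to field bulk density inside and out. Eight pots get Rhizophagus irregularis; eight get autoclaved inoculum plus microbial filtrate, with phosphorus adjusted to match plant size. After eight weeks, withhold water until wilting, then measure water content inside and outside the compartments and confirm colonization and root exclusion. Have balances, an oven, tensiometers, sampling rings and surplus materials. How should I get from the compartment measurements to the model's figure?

The tempting calculation takes the difference in compartment water content between treatments and multiplies it by rooting depth. That assumes the compartment dries as field soil would.

Autoclaved inoculum with filtrate reasonably matches the organic additions and bacteria, and adjusted phosphorus limits differences in plant demand. Packing to field density makes the pore space comparable. But what does the mesh do besides stop roots?

It interrupts contact between the two bodies of loam. Openings of 35 µm empty at a suction of roughly 8 kPa, far wetter than wilting. Unless soil bridges them well, liquid flow across the mesh could then fall sharply. Water would be stranded in control compartments, while hyphae could cross the barrier and carry some out. In the field, much of that water might flow to roots unaided. The difference could therefore be real, repeatable and largely created by the apparatus, and confirming colonization and root exclusion would not reveal this.

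Would showing that the mesh conducts water rescue the calculation? Only partly, because the compartment also holds soil artificially far from roots, so its depletion cannot represent the whole rooted profile. Nor could tensiometers establish continuity near wilting, since they fail at around 80 kPa of suction.

The soil outside is closer to what the model describes, although water delivered from the compartment could affect its drying. Surplus materials allow that complication to be removed cheaply.

I would take the figure from additional mesh-free pots under the same two treatments, started alongside the others. Measure volumetric water content with the rings and oven at drained capacity and at a consistently defined wilting point, since hyphae could shift either. Subtract the control's available water fraction from the mycorrhizal one and multiply by the colonized rooting depth in millimetres, so that 0.01 over 300 mm gives 3 mm. Report it with its uncertainty as a pot-derived estimate, even if it includes zero, and leave the compartment difference out of the model.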